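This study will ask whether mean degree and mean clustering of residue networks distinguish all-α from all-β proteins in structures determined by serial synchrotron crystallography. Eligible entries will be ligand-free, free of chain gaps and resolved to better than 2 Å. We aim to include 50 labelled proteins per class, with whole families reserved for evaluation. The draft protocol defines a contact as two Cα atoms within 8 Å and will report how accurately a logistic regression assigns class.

The contact distance will be varied, replacing the draft's single value. Conventional distances of 7.0–8.5 Å themselves produce class overlap, so a negative result at 8 Å could not justify rejecting the measures. We will refit and evaluate at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, expecting a narrow band of separation around 5.5 Å that closes by 5.0 Å. An isolated peak will prompt analysis of chemical-interaction networks, whose usable range is broader. If accuracy on reserved families remains high around the optimum, we will adopt it and report the band.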